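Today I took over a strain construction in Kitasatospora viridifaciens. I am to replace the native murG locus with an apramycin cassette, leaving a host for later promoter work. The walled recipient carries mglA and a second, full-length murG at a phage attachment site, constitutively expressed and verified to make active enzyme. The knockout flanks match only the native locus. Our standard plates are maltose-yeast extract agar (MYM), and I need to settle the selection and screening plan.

I will select the replacement on ordinary MYM and stay there for screening. The recipient already makes active MurG from another site, so removing the native copy never leaves it without that enzyme.

I would choose differently if I were removing the only murG and asking MglA to take over. That mutant can be unrecoverable on MYM even though it later grows there, which is the reason to recover it on high-sucrose L-phase medium. Here the second copy removes that difficulty, and I have no reason to impose osmotic stress.

I will conjugate at 30°C, overlay with apramycin at 50 µg/mL and nalidixic acid after roughly 20 hours, and pick colonies in about a week. After restreaking, I want isolates that keep apramycin resistance and lose the knockout vector's backbone marker. My PCR must be specific to the native locus, since internal murG primers would also amplify the second copy. Once I have confirmed both junctions and excluded residual wild-type chromosomes, I will compare independent isolates with the recipient and freeze stocks.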